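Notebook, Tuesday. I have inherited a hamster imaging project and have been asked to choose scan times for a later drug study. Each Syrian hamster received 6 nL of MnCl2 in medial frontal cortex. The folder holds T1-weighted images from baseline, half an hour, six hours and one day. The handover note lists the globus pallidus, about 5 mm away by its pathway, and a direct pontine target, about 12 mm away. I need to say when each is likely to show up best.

Most people would start by sorting the targets by distance, giving the pallidus the early slot and the pons the late one. I was about to do so, but the arithmetic does not support it. Twelve millimeters at around 5 mm/h is about two and a half hours. The label should reach the pons with hours to spare before the first delayed scan.

What I really need to know is which region is still being fed between six hours and a day. The injection was tiny, and in mouse cortex such a deposit has almost vanished by then. The pons draws on it directly, so I expect clearance to overtake supply there. The pallidus sits behind the striatum, which could act as a well-stocked reservoir. My working prediction is that pontine intensity falls while pallidal intensity rises.

I will check the source first. After aligning and intensity-normalizing the images, I will locate the dark core at half an hour in each hamster and see whether the site has faded a day later. If it has not, my reason for expecting a pontine decline weakens. I also want to see heavy striatal labeling, since an indirect route on a diagram is not enough.

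Next I will put regions about 0.3 mm wide on both sides and take their mean intensity, S. Percent enhancement will be 100 × (S(t)/S(30 min) − 1). I will compare the two delayed times in a mixed model with hamster as a random effect. Wherever a region borders a ventricle, I will look at the surrounding fluid and tissue for leaked signal.

I should not oversell this. The rule comes from a small amount of mouse work, and even the directly innervated striatum can keep expanding its enhanced volume. These scans also cannot tell me the true peak. Before recommending times, I will request a denser pilot series, including treated animals in case the drug slows transport.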